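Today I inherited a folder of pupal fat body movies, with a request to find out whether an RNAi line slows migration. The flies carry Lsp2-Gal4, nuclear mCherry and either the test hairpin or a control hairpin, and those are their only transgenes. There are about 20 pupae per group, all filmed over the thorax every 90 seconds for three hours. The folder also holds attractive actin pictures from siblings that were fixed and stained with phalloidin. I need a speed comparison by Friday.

Could the actin label have affected these speeds? That worry arises when the moving cells express a reporter. With this driver, GMA-GFP and Utrophin-GFP alter fat body speed, GMA-GFP without obvious changes in the pictures, so I would pick LifeAct-GFP for live actin imaging. Here, though, phalloidin went onto fixed siblings, and the filmed cells contained no actin probe. There is nothing to replace or validate. I will track the nuclei, divide each path length by its duration, average within pupae and compare the two hairpins with pupae as replicates.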